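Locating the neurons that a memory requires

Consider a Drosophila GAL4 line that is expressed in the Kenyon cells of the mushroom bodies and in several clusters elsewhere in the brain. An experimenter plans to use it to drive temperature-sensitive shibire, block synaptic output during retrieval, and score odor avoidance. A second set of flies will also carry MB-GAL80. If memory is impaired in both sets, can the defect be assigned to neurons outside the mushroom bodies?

A memory score reflects every neuron that still expresses the blocker, whatever the genotype was designed to achieve. Repression can miss whole cell types. In adult fly brains, cry-GAL80 paired with at least one clock driver leaves the CRY-positive s-LNv and DN1a neurons labeled, even while another CRY-positive neuron is dark. MB-GAL80 need not behave this way, but each new pairing needs testing, because any Kenyon cells it missed could explain the defect.

Begin by listing every cell type in the parent line, with the Kenyon cell classes entered separately. Cross in a bright, non-stochastic reporter, and image about ten brains with GAL80 and ten without at identical settings. Use counterstains to identify each group, and count its labeled cell bodies. A class leaves the list only when it lacks the reporter, so one dark lobe cannot clear the others.

If the Kenyon cells disappear and the outside clusters remain, proceed with the behavior. If any class persists, however faintly, repeat the block with an independent, narrower driver before placing the memory defect outside the mushroom bodies.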